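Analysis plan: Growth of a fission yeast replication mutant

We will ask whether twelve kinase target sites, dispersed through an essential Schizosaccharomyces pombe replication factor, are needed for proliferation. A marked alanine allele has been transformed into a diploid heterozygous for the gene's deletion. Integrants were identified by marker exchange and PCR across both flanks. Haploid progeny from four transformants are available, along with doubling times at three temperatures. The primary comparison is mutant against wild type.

Only haploids whose full genomic coding sequence confirms all twelve substitutions will enter the primary comparison. Flanking PCR cannot exclude restoration of sites from the diploid's wild-type homolog, and including such isolates would bias the estimate toward no defect. The frequency of restoration is unknown, so every isolate will be sequenced. Partial alleles will be reported separately, with reverted positions designated untested. If reversion persists, we will test the resequenced allele in deletion haploids on a replicating plasmid with its native promoter, against a matched wild-type plasmid, since small centromeric vectors are unavailable in this species.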